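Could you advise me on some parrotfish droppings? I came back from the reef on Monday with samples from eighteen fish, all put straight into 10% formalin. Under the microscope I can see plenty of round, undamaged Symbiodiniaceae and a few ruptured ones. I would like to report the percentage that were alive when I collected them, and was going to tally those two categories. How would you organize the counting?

Stain your existing samples with trypan blue, because undamaged cells may have been dead. Symbionts fixed alive in 10% formalin reportedly go on excluding it. Briefly homogenize and sieve each sample, add two parts 0.4% dye to three parts suspension, and count after five minutes. Golden-brown means alive at fixation and blue means already dead, so report 100 × brown/(brown + blue) per fish. The evidence is thin, so first fix healthy and heat-killed symbionts, then store and process them like your samples. Settle for intactness only if those controls fail to separate.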